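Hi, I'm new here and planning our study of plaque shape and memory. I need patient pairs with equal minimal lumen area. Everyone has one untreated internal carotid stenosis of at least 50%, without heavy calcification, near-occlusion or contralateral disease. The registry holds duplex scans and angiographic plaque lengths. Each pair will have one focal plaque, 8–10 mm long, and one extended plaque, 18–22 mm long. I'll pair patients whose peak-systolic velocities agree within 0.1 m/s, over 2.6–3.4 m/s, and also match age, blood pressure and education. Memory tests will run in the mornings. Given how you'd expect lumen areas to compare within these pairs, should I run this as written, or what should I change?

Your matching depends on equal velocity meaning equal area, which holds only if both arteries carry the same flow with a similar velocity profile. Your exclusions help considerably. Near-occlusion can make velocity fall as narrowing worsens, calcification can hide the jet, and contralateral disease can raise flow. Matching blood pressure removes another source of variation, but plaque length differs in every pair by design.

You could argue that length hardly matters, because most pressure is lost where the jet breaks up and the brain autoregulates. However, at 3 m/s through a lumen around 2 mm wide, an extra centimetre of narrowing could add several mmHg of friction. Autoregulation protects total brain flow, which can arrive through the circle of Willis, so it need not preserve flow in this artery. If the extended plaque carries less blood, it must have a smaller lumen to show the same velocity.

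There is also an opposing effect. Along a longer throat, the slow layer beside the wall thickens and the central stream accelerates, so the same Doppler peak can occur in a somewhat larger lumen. The assumption so far has been that these effects can be weighed on paper, but the stated facts cannot rank them. The direction comes only from measuring patients: beyond about 7 mm, longer carotid lesions tend to give faster jets at a given area. The mechanism remains unknown, so this does not prove the wall-layer explanation, and not every laboratory finds the same relationship.

Where it holds, a 20 mm plaque can read around half a metre per second faster than an equally tight focal one. Forcing their velocities to agree then selects a wider lumen for the long plaque. More pairs would not remove that bias, which could distort the apparent effect of shape on memory.

Pair on minimal lumen area instead, using densitometry on the angiograms that supplied your lengths, and keep the rest of the design. As written, the extended plaques are likely to have the larger lumens. Check that locally by comparing measured areas in an initial batch of velocity-matched pairs.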